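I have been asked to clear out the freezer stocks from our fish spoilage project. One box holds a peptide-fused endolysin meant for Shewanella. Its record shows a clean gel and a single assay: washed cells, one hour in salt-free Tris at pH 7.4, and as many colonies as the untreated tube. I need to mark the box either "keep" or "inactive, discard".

I can't label it yet. A fusion that does nothing in that Tris can kill by several logs in HEPES at identical pH, or in slightly more alkaline Tris. Leaving out salt doesn't exclude this.

I'll run 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0, neutralizing and plating at 0, 1, 3, 6 and 12 hours. Each gets its own storage-buffer control, and wherever controls survive I'll calculate log10(control CFU/treated CFU). Evidence across enzymes is thin, so these plates must decide for Shewanella.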